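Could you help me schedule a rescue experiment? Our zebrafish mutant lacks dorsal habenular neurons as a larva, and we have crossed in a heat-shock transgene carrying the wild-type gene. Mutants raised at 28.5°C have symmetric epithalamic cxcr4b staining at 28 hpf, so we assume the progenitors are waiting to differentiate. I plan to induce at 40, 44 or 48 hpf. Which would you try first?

Stain uninduced mutants for cxcr4b at about 36 hpf before choosing any of those times. Your symmetric signal probably belongs to pineal projection neurons, which a mutant can keep while making no habenular progenitors. Even healthy embryos have little or no habenular signal at 28 hpf, and it starts on the left. All three heat shocks could therefore come too late.

1. Pair fluorescent cxcr4b detection with HuC/D and a nuclear dye. In dorsal confocal sections, trace the pineal by its anatomy, then assess each habenula beside it.
2. Require habenular signal in essentially all stage-matched siblings, since the schedule is only loosely established. Check that mutant retinas have stained, and allow for any developmental lag.
3. Stain clutchmates for brn3a at 48 hpf, leaving the tectum out of the score.

If both habenular markers are missing, move induction earlier, including times well before 28 hpf. That result would not yet separate failed specification from delay or death. If cxcr4b is normal and only brn3a drops, a later requirement is plausible, and I would begin with your earliest proposed time.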